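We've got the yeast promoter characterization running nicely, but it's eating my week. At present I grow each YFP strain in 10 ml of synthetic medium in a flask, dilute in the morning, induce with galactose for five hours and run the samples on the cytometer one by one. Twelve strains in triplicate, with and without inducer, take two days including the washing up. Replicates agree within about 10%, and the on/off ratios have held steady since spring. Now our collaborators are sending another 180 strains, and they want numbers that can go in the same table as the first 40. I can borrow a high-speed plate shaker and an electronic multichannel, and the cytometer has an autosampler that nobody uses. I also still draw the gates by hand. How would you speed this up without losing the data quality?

Move to 96-deep-well plates and the autosampler. Your 1,080 samples plus controls fit in about 13 plates, or two to three weeks at two plates per run.

- Array the strains as glycerol stocks, so that inoculating takes minutes.
- Grow 500 µl per well under breathable seals at 30°C and 800 to 1,000 rpm on a 3 mm orbit. Keep your medium, starting density and five-hour induction.
- Put replicates on different days and in different positions, with a nonfluorescent strain and weak and strong original strains on every plate.
- Stop induction by diluting into PBS with 100 µg/ml cycloheximide, and allow an hour for YFP maturation so that early and late wells match.
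- Collect 10,000 cells per well with mixing on, checking carryover with a blank after a bright well.
- Use one scatter and singlet gating template, batch export the medians, and keep your detector settings, tracking drift with beads.

First, run twelve original strains spanning your range both ways. If they agree within your usual 10% or so, the numbers can share a table. If not, check aeration by dropping to 300 µl, and compare with and without the cycloheximide step. Should a difference persist, rerun all 40 in plates, which only adds three more.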